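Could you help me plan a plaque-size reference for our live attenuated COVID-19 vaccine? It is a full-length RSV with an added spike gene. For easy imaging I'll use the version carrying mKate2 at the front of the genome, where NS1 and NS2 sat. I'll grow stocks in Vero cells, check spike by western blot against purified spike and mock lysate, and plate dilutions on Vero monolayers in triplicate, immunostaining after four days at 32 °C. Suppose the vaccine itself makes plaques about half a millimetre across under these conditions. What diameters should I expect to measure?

The label comes first. As an extra gene, mKate2 adds under a kilobase and slightly reduces downstream transcription, while the protein itself is fairly inert. Such reporters usually cost RSV little in culture, far too little to halve a plaque. Here, however, it sits where NS1 and NS2 were. As described, the imaging virus is therefore a double deletion mutant, whereas the vaccine retains both genes.

The Vero monolayer might seem to cancel that difference, since NS1 and NS2 antagonise interferon and Vero cells make no type I interferon. The rescue is only partial, though. These proteins also delay apoptosis and support efficient replication, and RSV lacking them grows less well and makes smaller plaques even in Vero cells. A modest loss per cycle compounds over four days. Incubation at 32 °C eases temperature-sensitive defects but cannot replace missing proteins.

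The remaining steps neither correct nor reveal this. Growing stocks in Vero cells can reduce infectivity through cleavage of G, but that mainly matters on airway cells. Dilution and handling chiefly affect plaque number, and any overlay restricts both viruses alike. Fixation and immunostaining outline antigen-positive cells, with little distortion at this scale. The western blot, with its purified spike and mock lysate, can look perfect because it establishes spike expression and says nothing about spread.

The measured plaques should therefore be clearly smaller than 0.5 mm, as a rough estimate 0.1 to 0.3 mm, with some pinpoint foci. The exact size needs a side-by-side test, and a reference built on this virus would make normal vaccine plaques look oversized. The reference should be made with the vaccine itself, since immunostaining needs no fluorescent tag. If fluorescence is essential, a version retaining NS1 and NS2 should first be shown to match the vaccine on parallel plates.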